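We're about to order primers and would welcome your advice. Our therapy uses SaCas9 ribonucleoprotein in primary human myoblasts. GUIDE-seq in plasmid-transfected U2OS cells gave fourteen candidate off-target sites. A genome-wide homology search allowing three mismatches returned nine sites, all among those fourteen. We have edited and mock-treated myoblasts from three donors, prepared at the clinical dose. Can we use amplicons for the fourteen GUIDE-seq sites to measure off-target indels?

Those fourteen make a suitable panel. Following up only cell-line hits causes trouble when it leaves out predicted sites, since those can be edited in primary cells even when every hit is negative. Your search found nothing outside the GUIDE-seq list, so no predicted candidate is being dropped.

Order the primers, deep-sequence each locus in all three donors, and judge each signal against its matched mock. Report how the sites were nominated and your detection limit, keeping the conclusion to small indels at these fourteen loci.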